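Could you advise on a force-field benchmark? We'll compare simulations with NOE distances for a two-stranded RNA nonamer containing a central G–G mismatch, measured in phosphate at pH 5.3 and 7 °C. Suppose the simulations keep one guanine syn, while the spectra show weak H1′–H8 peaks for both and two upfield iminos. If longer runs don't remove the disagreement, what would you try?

I would examine the reference values, because they turn amplitudes into lengths at a position that may have two competing conformations. That conversion needs the measured peak and the calibration peak to behave alike. If only one is broadened by conformational switching, its lost intensity gets booked as extra distance.

In your duplex, the guanines can swap orientations while the calibration pairs stay put. A true syn separation of 2.5 Å can then resemble the anti value of 3.7 Å. You might reject a force field for getting the pair right, or retune it to reproduce an artefact.

Take those distances out of the benchmark. Both observations are compatible with a Hoogsteen pair passing between syn–anti and anti–syn, in which the anti imino binds the opposite O6 and the exposed syn imino persists at low temperature and pH. Begin there, and simulate each orientation separately.

For a dependable experimental reference, substitute N1-methylguanosine for one of the two guanines to stop the swapping. Record aromatic carbon–proton correlations, where a C8 some 4 ppm downfield of helical anti values marks syn, and confirm with an H1′–H8 NOE nearly as strong as cytosine H5–H6. Score your simulations against that geometry provided the substitution removes the syn imino without appreciably moving the others.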